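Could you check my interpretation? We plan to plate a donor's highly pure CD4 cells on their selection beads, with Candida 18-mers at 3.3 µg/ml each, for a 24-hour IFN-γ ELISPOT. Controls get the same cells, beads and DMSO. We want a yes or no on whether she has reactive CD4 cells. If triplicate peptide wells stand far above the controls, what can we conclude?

You are isolating cells and stimulating them under conditions that suit a different subset, and cells whose needs aren't met can go uncounted. Bead-bound CD8 cells do well at this dose, roughly matching CD4-depleted PBMCs. For CD4 cells, thin evidence suggests a threefold loss from bead selection, possibly through missing accessory cells, and a similar, unexplained loss from the dose. That is why someone measuring both frequencies in scarce blood would capture only CD8 cells, and give the unbound CD4 fraction 0.33 µg/ml.

Your question, though, is only whether a response exists. Both effects remove spots, so neither could create an excess over matched controls. Run the assay as planned, and if the peptide wells are clearly positive, report that she has CD4 cells reactive to the pool.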